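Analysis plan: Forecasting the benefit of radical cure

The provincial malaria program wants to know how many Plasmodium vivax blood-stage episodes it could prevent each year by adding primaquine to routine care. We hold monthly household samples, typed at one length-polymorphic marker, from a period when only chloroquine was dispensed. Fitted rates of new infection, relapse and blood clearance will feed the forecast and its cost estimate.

We will treat fitted duration as a probable lower bound. With one marker, the model tends to recast long infections as short ones connected by relapses, understating time to relapse and inflating the episodes primaquine could prevent. Propagating the posterior alone would preserve that error.

We will therefore simulate our sampling over a grid of relapse rates and durations, reaching several times the fitted duration, and refit with identical priors. Each combination that reproduces our estimates will generate a forecast. Unless long durations prove recoverable, the original count of preventable relapses will be labeled probably too high.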